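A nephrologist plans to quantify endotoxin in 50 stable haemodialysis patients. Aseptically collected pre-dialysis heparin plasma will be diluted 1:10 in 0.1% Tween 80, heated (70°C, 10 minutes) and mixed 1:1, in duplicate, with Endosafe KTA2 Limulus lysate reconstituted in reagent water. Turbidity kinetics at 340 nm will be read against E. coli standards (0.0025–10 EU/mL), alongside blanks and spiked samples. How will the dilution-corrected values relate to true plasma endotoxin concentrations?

Limulus lysate clots through two pathways: endotoxin activates factor C, and (1→3)-β-D-glucan activates factor G. Reconstituting this lysate in water leaves both working. That matters here because haemodialysis patients often have raised plasma glucan, while any endotoxin is likely to be near the detection limit. Glucan survives heating at 70°C, and dilution lowers both substances equally. Blanks and spike recovery can still pass, since neither identifies what caused a sample's own signal.

The values will therefore probably overestimate endotoxin by an amount that varies between patients, and some positives may be entirely due to glucan. The nephrologist should reconstitute the lysate in glucan-blocking buffer, ideally running unblocked aliquots alongside.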